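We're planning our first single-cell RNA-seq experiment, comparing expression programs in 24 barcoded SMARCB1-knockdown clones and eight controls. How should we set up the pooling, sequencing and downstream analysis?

I'd grow the clones separately, pool all 32 just before capture, and run that pool in every lane so that lane effects can't mimic knockdown. Clones are your replicates, so aim for 500 to 1,000 good cells each.

1. Confirm knockdown by western blot, and match passage, confluence and time since knockdown. Ideally, use at least two hairpins or guides, with nontargeting controls cloned the same way.
2. Check in a pilot that your barcodes are transcribed and captured, and amplify them as a separate library. If recovery is poor, use hashtags in smaller pools, each containing controls.
3. Pool equal numbers at over 90% viability. Run two independent harvests on two 10x 3' lanes each, recovering about 10,000 cells per lane. Freeze a pellet of every clone for later validation or ATAC-compatible aliquots in freezing medium.
4. Sequence all libraries together to 30,000 to 50,000 read pairs per cell, about 1.6 billion in total, plus a few thousand per cell for barcodes.
5. Process with Cell Ranger and Seurat or Scanpy. Remove cells carrying two clones' barcodes, and set quality cutoffs from the distributions. Avoid integrating across clone or condition, which can erase your effect.
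6. Sum counts per clone and test 24 against eight with edgeR or DESeq2, checking that the hairpins or guides agree. Treating cells as replicates greatly inflates significance.
7. Find programs with consensus NMF on all clones together, using about 2,000 variable genes and trying ranks 5 to 25 with 100 runs each. Compare mean usage per clone. Also compare variability within and between clones at matched depth, since losing a chromatin regulator may send cells in different directions. If a factor rises with knockdown but has no pathway enrichment and weakly coexpressed genes, it may reflect that variability. Before discarding or naming it, test whether its top cells are unusually dissimilar and its usage tracks dispersion within clones, compared with factors refitted to shuffled data.

SMARCB1 loss slows growth in many lines, so harvest at low passage before escapers take over, and check whether differences persist within each cell cycle phase. If you only need average expression changes, bulk RNA-seq of the 32 clones is much cheaper.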